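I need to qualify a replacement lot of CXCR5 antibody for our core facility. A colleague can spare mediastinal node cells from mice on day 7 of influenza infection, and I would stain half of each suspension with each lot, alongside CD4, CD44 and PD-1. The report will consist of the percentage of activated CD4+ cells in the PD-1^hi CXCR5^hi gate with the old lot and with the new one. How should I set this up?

Your surface panel is enough. Day 7 becomes a problem when someone calls that gate germinal center Tfh, because cells enter it before germinal centers form, while their Bcl6 is still intermediate. That finding varies between laboratories, and a person assigning stages would need to check Bcl6 and germinal centers in their own model. Your report gives only the frequency within a gate and makes no claim about maturity or location, so conventional gating does the job.

Titrate the new lot first, and write down how much disagreement you will accept, based on your normal variation between replicate stains. Put equal cell numbers in the paired tubes, use one master mix for the other antibodies, and match staining time and temperature. Include a tube without CXCR5 antibody to show the background.

Acquire all the pairs in one session and apply a single set of gates. Tabulate the percentages under the heading "PD-1^hi CXCR5^hi," and release the new lot if the paired differences fall within your limit.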